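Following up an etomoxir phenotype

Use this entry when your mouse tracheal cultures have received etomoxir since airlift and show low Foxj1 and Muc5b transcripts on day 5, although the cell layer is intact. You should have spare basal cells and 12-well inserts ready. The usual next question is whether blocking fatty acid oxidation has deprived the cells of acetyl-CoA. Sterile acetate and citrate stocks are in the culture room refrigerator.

1. Plate vehicle, etomoxir, supplement and combination from at least three independent preparations. Match pH and sodium to exclude medium effects, and collect day 0 RNA to verify induction.

2. Read the supplement-only wells first. Either stock can block differentiation at 5 mM even when neutralized, possibly by restraining fatty acid oxidation. Rescue can therefore fail despite successful acetyl-CoA delivery.

3. Using mean log expression, calculate (supplement − etomoxir)/(vehicle − etomoxir). This approximates the best achievable rescue, so record values near zero as uninformative. Substitute combination for supplement to get the observed rescue.

4. Lower any suppressive dose and repeat before booking metabolite measurements, because they cannot remove this bias. There may be no workable dose.

5. Separately inhibit SLC25A1 and ATP citrate lyase from airlift, without etomoxir, and count ciliated cells around day 10. Fewer ciliated cells in healthy cultures would fit a cytosolic shortage.

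6. Before recording no effect, confirm reduced histone acetylation, since ACSS2 can compensate, and try knockdown or BMS-303141.

Outside results conflict and the supplement evidence is limited, so verify both responses yourself.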